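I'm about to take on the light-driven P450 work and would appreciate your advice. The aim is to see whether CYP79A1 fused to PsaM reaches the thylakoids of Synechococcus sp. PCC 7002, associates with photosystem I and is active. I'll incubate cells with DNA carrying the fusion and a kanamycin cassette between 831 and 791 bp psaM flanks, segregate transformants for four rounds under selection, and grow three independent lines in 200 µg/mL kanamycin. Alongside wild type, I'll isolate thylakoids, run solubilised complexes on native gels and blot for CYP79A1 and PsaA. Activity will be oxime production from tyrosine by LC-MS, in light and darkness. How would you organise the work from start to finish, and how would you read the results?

PCC 7002 carries several genome copies, so could leftover native PsaM compete with your fusion? Four selective rounds will usually replace a dispensable gene like psaM, and any remainder would weaken the fusion's photosystem I signal without creating a false one. Your plan stands.

Transform, segregate, confirm the locus by routine PCR, then grow the three lines alongside wild type, isolate thylakoids, and run blots and assays on matched chlorophyll. CYP79A1 in washed thylakoids shows targeting, and comigration with PsaA supports photosystem I association. Oxime that rises in light and is absent from wild type shows light-driven activity. All three, across your lines, would mean the fusion works.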